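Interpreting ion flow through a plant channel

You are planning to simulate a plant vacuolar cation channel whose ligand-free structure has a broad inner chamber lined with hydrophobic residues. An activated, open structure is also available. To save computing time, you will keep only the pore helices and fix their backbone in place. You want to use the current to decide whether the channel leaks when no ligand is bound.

An apparent leak could come from fixing the backbone. That happens in the calcium-free Aplysia BK pore under CHARMM36m: restraints keep the cavity wet and conducting, while the released pore contracts slightly, sheds most of its water and carries about a tenth as much current. Whether a plant channel follows suit has to be tested.

After restrained equilibration, branch the ligand-free system into restrained and released sets, each with a few 200 ns replicas. Release the activated structure alongside them. In every run, guard the chamber with dummy atoms that weakly repel lipid tail carbons and nothing else. Compare chamber width and water content.

Should the activated control dry too, inspect for intruding lipids or collapse before drawing conclusions. Should everything stay hydrated, measure current without restraints and continue monitoring water, as limited sampling or the force field may hide drying.

When compaction and drying occur only in the released ligand-free pore, confirm that it is undamaged and contains no lipid. Then measure both of its conformations under voltage and report the two currents together.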